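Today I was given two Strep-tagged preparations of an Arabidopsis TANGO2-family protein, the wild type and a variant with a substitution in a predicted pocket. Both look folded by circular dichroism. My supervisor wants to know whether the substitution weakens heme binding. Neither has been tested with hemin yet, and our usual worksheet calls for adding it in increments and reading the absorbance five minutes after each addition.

Five-minute readings could make both proteins look inactive, or make a slower binder look weaker. In this family, ferric hemin can take more than four hours to produce a Soret peak, and dithiothreitol (DTT) can bring on a larger peak sooner. I need to settle time and redox conditions before comparing affinities.

1. I will dilute each protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl.
2. I will split each sample, give one half 5 mM fresh DTT, and add 10 µM hemin, freshly dissolved in DMSO, to both halves.
3. For both conditions, I will start hemin-only, protein-only and nonbinding-protein controls at the same moment, because DTT can degrade heme in air.
4. Everything will stay dark at 20 °C, with scans from 300 to 600 nm at mixing, at 30 minutes and every hour for six hours.
5. I will subtract the buffer-corrected hemin-only and protein-only spectra and find when the signal near 412 nm levels off.
6. Under the better condition, I will incubate separate tubes containing 0–30 µM hemin long enough for the slower protein to plateau. Saturation around 10 µM would suggest 1:1 binding.
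7. I will fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with total protein P, total heme H and S = P + H + Kd, and compare the apparent Kd values.
8. I will seek confirmation by tryptophan quenching, corrected for heme's absorbance.

The expected delay comes largely from one bacterial relative, so my scans must show whether it holds in plants. If DTT fails, I will try sodium dithionite anaerobically. If DTT helps, I still cannot claim a preference for ferrous heme, since it might reduce cysteines or coordinate the iron. Nor would slow binding show that the protein carries heme in a leaf.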